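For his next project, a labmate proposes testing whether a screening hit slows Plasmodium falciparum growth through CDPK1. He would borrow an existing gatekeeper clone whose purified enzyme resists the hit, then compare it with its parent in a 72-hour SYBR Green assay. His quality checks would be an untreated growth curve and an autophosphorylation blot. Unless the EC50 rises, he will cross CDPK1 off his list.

Neither quality check shows that the two lines differ only in drug binding. The CDPK1 gatekeeper change costs about half the enzyme's activity on a stand-in substrate without slowing parasite growth, and the parasites are as sensitive as wild type, or slightly more so, to inhibitors that the enzyme resists. Autophosphorylation is a poor safeguard because it can survive a near-total loss of substrate phosphorylation.

The most useful revision is to replace that blot with an assay on a separate substrate, dividing each rate by the amount of CDPK1 present. He should also borrow a second, independently derived clone, put an unrelated antimalarial such as chloroquine on the plates, and measure CDPK1 inhibition in treated parasites. Since he should expect a weakened enzyme, any lack of resistance also calls for testing the hit against PKG, a possible backup.

If the clones disagree or chloroquine shifts too, he should sort out the lines before judging the target. If both clones stop growing at the usual dose while their CDPK1 remains uninhibited, and chloroquine is unchanged, he should start searching for another target.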